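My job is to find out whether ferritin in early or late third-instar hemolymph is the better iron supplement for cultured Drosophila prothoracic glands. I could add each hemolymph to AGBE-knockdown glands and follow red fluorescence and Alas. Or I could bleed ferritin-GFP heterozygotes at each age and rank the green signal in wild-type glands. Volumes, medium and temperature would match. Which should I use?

The second option ranks supplies by a marker that has no fixed relation to the amount supplied. With roomy carriers, even generous deliveries may register as zero, leaving nothing to rank.

These cages probably have about one GFP per thousand iron atoms, against one per atom for tagged transferrin. That, or possibly GFP blocking uptake, may explain why glands can show no ferritin-GFP while seemingly using ferritin iron. I could end up calling both ages useless.

I'll go with the knockdown glands, since they lack usable iron but have working trafficking. After 24–48 hours, the better supplement should lower red fluorescence and Alas further below medium-only controls. For each age I'll include iron-fed and iron-chelated donors, plus iron-fed donors depleted of transferrin-1, with ferric ammonium citrate alongside. I'll attribute an advantage to ferritin only if it needs iron feeding, outlasts transferrin depletion and isn't mimicked by free iron.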